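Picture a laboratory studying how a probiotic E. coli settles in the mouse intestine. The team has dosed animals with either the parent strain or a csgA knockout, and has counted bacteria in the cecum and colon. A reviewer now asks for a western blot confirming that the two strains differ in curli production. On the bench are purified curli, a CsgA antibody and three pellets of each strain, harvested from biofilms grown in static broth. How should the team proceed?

With mice and curli in the same story, you may remember that intestinal tissue needs special handling. Fibers in tissue can come through one formic acid treatment still too large to enter a gel. That is when we use three rounds of acid, freezing and freeze-drying, and distrust an absent monomer until we have examined the wells.

But look at where these pellets came from. They grew in broth. No gut tissue is going into this blot, so the standard single treatment is the right place to start.

First, match the samples for the amount of cells, wash them with water and spin them down. Second, move to the fume hood and disperse each pellet thoroughly in 90% formic acid. You do still need acid, because SDS alone will not take curli apart. Third, freeze the suspension at minus eighty and lyophilize it to dryness in a machine that tolerates acid. Do that once, and handle the purified curli the same way.

Fourth, dissolve the residue in SDS sample buffer, spin out the debris and load equal volumes right away. A 5% stacking gel over a 12% resolving gel will serve. Fifth, transfer, stain for total protein to check your loading, and probe with the antibody.

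What are you looking for? CsgA runs at roughly 15 to 17 kilodaltons, and you may see a dimer at around twice that. If the parent gives bands matching the standard and the knockout does not, you have answered the reviewer. To show that the protein was assembled into fibers, run a parent aliquot without acid, which should give much less monomer. Should the parent be blank too, check the growth conditions, since curli expression depends strongly on temperature and medium.

Finally, describe the result as curli production in culture, because that is what you measured.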